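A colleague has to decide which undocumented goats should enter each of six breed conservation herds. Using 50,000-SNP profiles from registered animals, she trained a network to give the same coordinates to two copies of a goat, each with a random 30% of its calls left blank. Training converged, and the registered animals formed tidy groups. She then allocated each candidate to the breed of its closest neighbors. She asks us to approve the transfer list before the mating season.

Most reviewers would first suggest blanking a larger share of calls to make the model more robust. That is unlikely to improve this list. At any masking rate the remaining genotypes are exact, which may let the network pair copies by individual signature. Tidy training clusters say little about unfamiliar goats. Masking alone can make roughly four times the assignment errors of allele flipping, and here those errors would be bred into the herds.

I recommend retraining before any animal moves. Give every copy a fresh flip rate from Uniform(0, 0.99). At that rate, replace homozygous calls with heterozygous ones, and heterozygous calls with a randomly chosen homozygote. Keep the implausibly high rates. Blanking can stay as a second step, with its own rate from the same range.

The size of the benefit is not established in goats, so hold back some registered animals and classify them by a vote of three training neighbors. Compare the old and new recipes across seeds, disregarding gaps of about one percentage point. Then rebuild the transfer list from the validated model and inspect every changed allocation.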